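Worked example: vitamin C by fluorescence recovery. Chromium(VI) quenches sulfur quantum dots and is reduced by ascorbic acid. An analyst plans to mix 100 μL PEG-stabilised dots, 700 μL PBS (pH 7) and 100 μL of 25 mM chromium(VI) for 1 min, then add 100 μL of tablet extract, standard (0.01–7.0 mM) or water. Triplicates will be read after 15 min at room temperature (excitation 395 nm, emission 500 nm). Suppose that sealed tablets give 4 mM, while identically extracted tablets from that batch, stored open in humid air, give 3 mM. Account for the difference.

It helps to check first that the chromium cannot run out. The final mixture holds 2.5 mM chromium(VI), and your extracts supply 0.4 or 0.3 mM ascorbate. Three ascorbates reduce two chromiums, so they remove about 0.27 and 0.20 mM. Chromium stays in excess, and because it absorbs strongly at 395 nm, that difference should give a measurable change in recovery. Reduction at pH 7 takes minutes, but any shortfall at 15 minutes is shared by identically timed standards.

You might also wonder whether excipients or degradation products reduce chromium. Ordinary fillers and sugars barely do so at neutral pH on this timescale, and dehydroascorbic acid and its breakdown products are much poorer reductants than ascorbate. Any contribution from them would slightly hide a loss, so it cannot explain the lower reading.

The exposed tablets have therefore lost about 25% of their reduced vitamin C. Absorbed moisture lets oxygen oxidise ascorbic acid to dehydroascorbic acid, which then hydrolyses further. Their extract reduces less chromium(VI), leaving more to screen the dots, so less fluorescence returns and you read 3 mM instead of 4 mM.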